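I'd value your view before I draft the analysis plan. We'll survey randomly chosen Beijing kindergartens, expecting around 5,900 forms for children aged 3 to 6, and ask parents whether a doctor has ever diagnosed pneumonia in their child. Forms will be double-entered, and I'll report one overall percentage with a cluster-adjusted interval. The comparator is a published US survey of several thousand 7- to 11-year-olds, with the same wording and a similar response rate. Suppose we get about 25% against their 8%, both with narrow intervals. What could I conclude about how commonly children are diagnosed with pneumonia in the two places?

Because the question asks whether pneumonia has ever been diagnosed, the answer accumulates with age, and the two samples have had unequal time at risk. The direction of that imbalance matters. The Beijing children average roughly five years old and the US children roughly nine, so the extra years favour the group with the lower figure. At comparable diagnosis rates across birth cohorts, the US percentage at ages 3 to 6 would be no higher than 8%, while the Beijing percentage could only rise with further follow-up. Age matching would therefore be expected to widen the gap. Pooling ages 3 to 6 hides a gradient but cannot create this contrast.

Recall works in the other direction, since parents of older children have had longer to forget an episode in infancy. To erase the difference, however, US parents would have to omit about two thirds of affected children even if Beijing parents omitted none. Some forgetting is likely, but that much is implausible for a memorable diagnosis.

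Doctors may also differ in how readily they see, image and label children with respiratory illness. That could account for a substantial part of the gap, and it limits claims about underlying lung disease. It does not undermine a comparison of how often the diagnosis is given, which is the question here.

The supportable conclusion is that parent-reported, doctor-diagnosed pneumonia is much more common among Beijing kindergarten children than in the surveyed US population: about three times as common, or 17 percentage points higher, despite their younger age. The overall percentage with a cluster-adjusted interval is suitable. The report should state both age ranges and survey dates, note that the age mismatch probably understates the contrast, and avoid presenting the ratio as an annual incidence ratio or as evidence for a particular cause.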